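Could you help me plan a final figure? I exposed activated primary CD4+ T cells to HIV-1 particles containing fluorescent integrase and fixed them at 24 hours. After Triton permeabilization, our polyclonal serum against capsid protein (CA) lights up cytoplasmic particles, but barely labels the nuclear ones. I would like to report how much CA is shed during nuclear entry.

That figure would count hidden CA as lost CA. Host CPSF6 covers nuclear capsids and blocks even polyclonal sera. Cytoplasmic particles lack this covering, so their brightness offers no reassurance.

Repeat the experiment with both PF74 and methanol. Either works alone in HeLa-derived cells, but yours need the pair.

1. At 22 hours, give live cultures 15 µM PF74 to displace CPSF6, or DMSO, for 2 hours at 37°C.
2. Settle them on coated glass without removing the drug. Fix in 4% formaldehyde for 15 minutes and wash.
3. Apply ice-cold methanol for 10 minutes, rinse in PBS, block and stain.
4. Outline integrase spots in three dimensions. Divide each mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample.

First pilot neither treatment, each and both, confirming that integrase fluorescence survives. Do this for every new cell type.

PF74 can open capsids, expose viral DNA and shift complexes out of speckles, so assess those properties without it. Adopt the shortest effective pulse, and compare spots per nucleus against DMSO, since labs disagree about whether spots vanish.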